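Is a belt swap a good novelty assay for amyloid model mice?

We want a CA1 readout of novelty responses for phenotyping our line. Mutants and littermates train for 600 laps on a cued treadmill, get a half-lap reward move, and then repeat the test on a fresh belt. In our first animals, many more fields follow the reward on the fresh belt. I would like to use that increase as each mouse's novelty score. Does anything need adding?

Add another reward-move test after 600 laps on the fresh belt, in both genotypes. That belt is also each mouse's second environment, where goal-referenced cells can predominate even after equal training. Your score could therefore reflect how the mutation alters the use of past experience.

If the goal fraction falls back toward its first-belt value, a novelty interpretation is reasonable. If it stays high, suspect history, and keep the two trained belts separate in your analysis. Persistence has little evidence behind it and laboratories report mixed results, so check your littermates first.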